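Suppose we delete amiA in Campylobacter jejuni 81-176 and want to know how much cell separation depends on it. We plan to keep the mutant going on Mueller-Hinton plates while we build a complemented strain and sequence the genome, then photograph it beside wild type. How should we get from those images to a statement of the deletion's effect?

Start with what produces an image. AmiA cleaves septal peptidoglycan, so cells without it stay joined. The photographed cells have also been through every restreak since isolation. Therefore:

Observed defect = defect at first isolation − recovery since isolation.

In this mutant, the last term is positive. Growth improves on plates, and the longest chains disappear by about five passages, a pattern seen at the bench and in micrographs but not counted. Late images therefore understate the defect.

Neither planned control removes that term. Complementation assigns the remaining defect to the gene, and recovery occurs even when sequencing detects no suppressor.

The way to shrink the term is to minimize passage, and the way to see it is to image the same lineage twice. Number each transfer, photograph the earliest isolates at 24 hours beside wild type, clumps included, and repeat after five passages. The first set is your closest available view of the original defect.

Take those images while the complement is still being built, base the severity statement on them, and show the fifth-passage images alongside.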